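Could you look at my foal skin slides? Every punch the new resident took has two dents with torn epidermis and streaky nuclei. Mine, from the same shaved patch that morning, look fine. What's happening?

I can't see the slides, but paired dents with torn epidermis and streaked nuclei are classic forceps crush. Your clean punches from the same patch make shaving or processing unlikely. Watch the resident take one, and practise this on cadaver skin:

1. Use a fresh punch, rotating in one direction until it reaches the fat.
2. Lift the core from underneath with a 25 gauge needle, without gripping its sides.
3. Snip the base with fine scissors and drop it straight into formalin.

If the dents persist, check how the cores are handled at cassetting. Crush is permanent, but deeper levels may clear the damage, so try those before rebiopsying a foal, and exclude crushed areas from scoring.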